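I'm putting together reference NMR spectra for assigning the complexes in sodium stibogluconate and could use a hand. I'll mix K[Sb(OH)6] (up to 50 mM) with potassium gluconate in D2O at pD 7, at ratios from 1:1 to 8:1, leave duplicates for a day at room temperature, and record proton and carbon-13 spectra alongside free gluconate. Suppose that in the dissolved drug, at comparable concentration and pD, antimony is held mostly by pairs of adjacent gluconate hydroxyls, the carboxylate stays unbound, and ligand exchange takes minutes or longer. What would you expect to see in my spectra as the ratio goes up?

Let's start with timescales, taking the ratio as antimony to gluconate. Binding shifts signals by tens to hundreds of hertz, while exchange runs at roughly 0.01 per second or less, so we are firmly in slow exchange. A day is ample if equilibration takes minutes to hours. If it takes days, we get smaller complex peaks at the same positions, which still serve for assignment, and rerunning one tube later will tell us.

Could potassium give different complexes from sodium? At tens of millimolar, both pair only weakly with these anions, whereas antimony forms covalent chelates. Any change in populations should be small, and potassium avoids the poor solubility of sodium antimonate.

What runs out? With 50 mM antimony at 8:1, we have about 6 mM gluconate. An illustrative binding constant of 100 per molar would take us from roughly 30% bound at 1:1 to 80% at 8:1 at that gluconate concentration. Diol condensation releases water, so pD should move little. Excess antimony could occupy a second diol on some ligands, so signals appearing only at high ratios may be absent from the roughly 1:1 drug.

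As the ratio rises, we should see free gluconate signals shrink in place and several sets of complex signals grow at fixed positions, eventually levelling off. The largest changes should be at the bound hydroxyl-bearing carbons and their protons, generally downfield, with smaller changes at the carboxylate. The main complex signals should match the drug's in position, though not necessarily in proportion.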